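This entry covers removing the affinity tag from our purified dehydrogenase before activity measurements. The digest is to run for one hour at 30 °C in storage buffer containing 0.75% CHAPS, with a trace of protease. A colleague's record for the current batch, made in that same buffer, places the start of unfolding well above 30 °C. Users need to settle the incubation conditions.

1. Note where the stability figure comes from. Values from other conditions can mislead: in 0.75% CHAPS, a scaffolded ancestral SARS-CoV-2 receptor-binding domain melts about twelve degrees below its published figure. Detergent findings also differ by laboratory, so borrowed values call for your own melt with and without detergent.
2. Accept the existing record here. It describes this batch in this formulation and gives the onset of unfolding, so repeating it adds nothing.
3. Add the protease and incubate for one hour at 30 °C, as planned.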